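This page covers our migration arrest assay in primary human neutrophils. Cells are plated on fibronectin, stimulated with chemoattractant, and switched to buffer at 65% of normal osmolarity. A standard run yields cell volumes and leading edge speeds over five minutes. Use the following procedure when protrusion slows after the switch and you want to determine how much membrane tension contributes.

1. Calculate the area needed as (V/V₀)^(2/3), treating cells as approximate spheres. A 40% volume gain needs about 25% more area, far below a neutrophil's reserve of roughly 100%. Expect steady tether force, because folds apparently supply area without sustained tightening.

2. Measure force on each cell before and after the switch, when protrusion slows. This step is essential because enlargement and arrest can both occur without a tension increase. Results also vary between labs, so check our preparation directly.

3. Run an isotonic exchange to reveal handling effects, and an Arp2/3 inhibitor control to demonstrate sensitivity.

4. Square each force ratio, because this gives the apparent tension ratio at constant bending rigidity. Collect enough pairs to rule out a change you specified beforehand, since nonsignificance alone says little.

5. If force holds steady, do not assign the slowing to tension. Try isotonic confinement to help separate shape effects from osmotic ones.

6. If you need higher tension, dilute further in stages until force climbs. Check dye exclusion, because strong shocks can rupture cells.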